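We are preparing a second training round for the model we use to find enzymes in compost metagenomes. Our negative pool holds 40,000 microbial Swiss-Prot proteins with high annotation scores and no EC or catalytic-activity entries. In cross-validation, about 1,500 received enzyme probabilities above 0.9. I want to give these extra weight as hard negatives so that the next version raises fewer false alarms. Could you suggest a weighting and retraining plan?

Settle which proteins deserve that weight before choosing its size. Your filter can admit enzymes whose activity is recorded elsewhere in the entry, and they are likely to be overrepresented among the 1,500. Upweighting them would teach the model to reject what you are searching for. A probability above 0.9 cannot tell you whether the label or the model is wrong.

1. Pull the latest names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions for all 40,000, leaving out the probabilities.
2. Catch pseudoenzymes, inhibitors and noncatalytic subunits first. Then mark entries as enzyme (explicit catalytic annotation), likely enzyme (name, family or tentative hints), nonenzyme (known noncatalytic job, no catalytic evidence) or uncertain. Spot-check each grade, remembering that homology-based annotations can be wrong.
3. Restore the cross-validation predictions and compare counts, average probabilities and flagged shares by grade. Enrichment in the enzyme grades suggests that some alarms were correct.
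4. Upweight only flagged, supported nonenzymes. Remove both enzyme grades from the training negatives, and give uncertain entries no extra weight.
5. Tune the weight on similarly graded validation data, tracking recall and the nonenzyme false-positive rate with and without uncertain entries.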